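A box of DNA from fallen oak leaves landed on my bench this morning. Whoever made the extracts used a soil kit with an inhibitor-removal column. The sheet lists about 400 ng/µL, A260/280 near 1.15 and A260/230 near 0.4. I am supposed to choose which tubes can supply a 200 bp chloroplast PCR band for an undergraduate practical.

Choosing by ratios would empty the box, perhaps needlessly. Oak phenolics absorb ultraviolet light, but whatever passed the inhibitor column may leave polymerase working once diluted. The concentration is probably exaggerated too, although a short, multicopy target needs very little DNA.

I will dilute 20-fold, to a nominal 20 ng/µL, and test 2 µL per 25 µL reaction. Tubes pass if they give the 200 bp band while the no-template control stays blank. I have little evidence for oak, so failures get more template, less template and a spike of amplifiable DNA before I consider re-extraction.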